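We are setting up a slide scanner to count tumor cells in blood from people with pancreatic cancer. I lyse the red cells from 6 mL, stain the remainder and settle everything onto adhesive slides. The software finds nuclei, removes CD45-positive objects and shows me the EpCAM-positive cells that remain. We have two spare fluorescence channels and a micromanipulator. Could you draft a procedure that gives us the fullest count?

The most valuable change is to stop the software from deleting CD45-positive objects. Carcinoma cells can take up CD45 from leukocyte vesicles within hours, so some real targets may never reach your gallery.

1. Work with fresh blood, because the CD45-positive share drops in culture. Give one spare channel to a fixable viability dye and the other to a lineage mixture of CD3, CD14, CD16, CD19, CD20 and CD56. Leave out anything the tumor itself expresses, and keep CD45 separate.
2. Accept nucleated cells that were viable at staining, including those as small as leukocytes.
3. Choose the EpCAM threshold from fluorescence-minus-one slides and fully stained healthy blood. Save every cell above it.
4. File lineage-negative candidates in two galleries according to CD45. Both contribute to the count.
5. File lineage-positive candidates in a third gallery. Pancreatic tumor cells in blood can carry CD16, so automatic rejection here would cause further losses. Some candidates will be ordinary blood cells, so each needs review.
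6. Check that the signals belong to one cell with one nucleus, without a leukocyte touching or overlying it.
7. Where possible, pick cells from each gallery for copy-number profiling. Tumor cells should have gains or losses, while the patient's leukocytes should be flat. Pick plenty, as most may yield unusable data. This matters because genomic confirmation of lineage-positive cells is scant and limited to breast cancer.
8. Scan 6 mL of healthy blood identically to find each gallery's background.
9. Test recovery with tumor cells grown for about 16 hours across a permeable insert from leukocytes, confirming that they gain CD45 and stay lineage-negative. Ordinary spikes lack CD45 and would hide the loss.

Sum the first two galleries and the verified cells from the third, then divide by 6 mL. Give the separate counts as well. This single-cell count omits clusters and EpCAM-negative cells, and cannot use prognostic thresholds established for CD45-negative counts.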